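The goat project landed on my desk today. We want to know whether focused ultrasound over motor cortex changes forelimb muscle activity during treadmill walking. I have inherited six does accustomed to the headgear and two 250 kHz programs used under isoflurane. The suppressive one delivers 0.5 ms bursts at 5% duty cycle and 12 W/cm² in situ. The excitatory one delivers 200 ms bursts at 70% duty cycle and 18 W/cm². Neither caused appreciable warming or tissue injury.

The natural move is to load both programs unchanged, but that confuses being harmless to tissue with being tolerable awake. Most conscious sheep may shake their heads or jerk at such intensities, even when used to the equipment, and my goats could too. Nobody knows why. The scalp meets the beam before the skull weakens it, so they may feel something, though not necessarily pain.

First I will check the doses. In situ pulse-average intensity is the free-water value times skull transmission. Sheep skull passes about 0.26 at this frequency, but I need a goat measurement. Multiplying by duty cycle gives the temporal average, 0.6 W/cm² for suppression. Even that little can accompany reactions.

The step that matters most comes before any data collection. Each doe gets about ten seconds of suppressive pulsing and, separately, five excitatory bursts. Whenever she reacts, I turn that program down and try again until she is undisturbed. Sheep often end at 25–40% of the anesthetized setting, occasionally near 10%, which would put my suppressive program around 3–5 W/cm². This is slim evidence from another species, so each goat must settle her own number. Working upward from a low setting would be gentler, although that is untested.

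I will log the final intensities and reuse them for each doe's off-target controls. On-target, off-target and no-ultrasound sessions will run in random order, filmed so I can exclude unrelated movement.

Then I need to see whether the reduced dose does anything. I will record electromyograms from both forelimbs during steady walking, average the rectified signal in 30-second segments, and calculate 100 × (segment − baseline)/baseline. I am looking for a contralateral dip, perhaps a few percent, that recovers within minutes and is missing from controls. If a leg visibly kicks during excitation, I will suspect that I have startled her.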